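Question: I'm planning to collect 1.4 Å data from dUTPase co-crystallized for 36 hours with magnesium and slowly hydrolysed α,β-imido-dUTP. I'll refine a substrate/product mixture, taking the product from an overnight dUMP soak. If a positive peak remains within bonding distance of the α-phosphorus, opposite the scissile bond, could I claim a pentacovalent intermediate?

Best answer: Your test takes one ingredient on trust, and any error in such an ingredient turns up looking like a finding. Physiologists meet this when overstated ion permeabilities give a smooth calibration that makes a voltage dye seem too sensitive.

You are trusting the soak. In at least one dUTPase, added dUMP relaxes, whereas product made in place stays in its post-inversion pose, with an oxygen just where you expect your peak. An ordinary mixture could therefore pass your test for an intermediate.

Get the reference from identical analogue co-crystals, aged for more than four days with no top-up. Confirm that the β- and γ-phosphates have vanished, build the monophosphate from omit density in several crystals, and repeat the mixture refinement with both phosphates tetrahedral.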